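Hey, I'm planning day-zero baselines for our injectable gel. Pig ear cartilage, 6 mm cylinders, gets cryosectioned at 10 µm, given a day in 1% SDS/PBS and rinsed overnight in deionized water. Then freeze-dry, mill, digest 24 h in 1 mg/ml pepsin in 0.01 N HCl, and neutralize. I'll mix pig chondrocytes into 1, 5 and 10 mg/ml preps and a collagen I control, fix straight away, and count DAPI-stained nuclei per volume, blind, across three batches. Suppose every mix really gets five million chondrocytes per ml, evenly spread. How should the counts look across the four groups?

DAPI stains DNA whatever its source, so your count includes any nucleus-shaped object in the gel. Leftover donor nuclei would add to it in proportion to matrix concentration, and that can be a real concern with chunks of cartilage, which detergent penetrates poorly.

Your sections are only 10 µm thick, though, about one chondrocyte across or less. Most lacunae are cut open, and the SDS has a whole day to travel a few microns and dissolve the cells and nuclear envelopes. Rinsing, milling and 24 hours in acidic pepsin then break up what remains. A substantial fraction of donor nuclei would have to survive all that intact to compete with your seeded cells, which isn't realistic. Any residual DNA should appear as haze or fine specks that you wouldn't count as nuclei.

Immediate fixation also leaves no time for growth or gel contraction. All four groups should therefore match within sampling error, at about five million nuclei per ml, or 5,000 per mm³, with no trend from 1 to 10 mg/ml.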